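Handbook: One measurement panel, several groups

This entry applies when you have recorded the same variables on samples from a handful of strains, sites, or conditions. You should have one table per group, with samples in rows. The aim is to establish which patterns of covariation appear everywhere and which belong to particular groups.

1. Do not reject sharing because separate PCAs miss .95 congruence. Noise and rotation often make identical components look different.

2. Standardize within groups to remove offsets and scale differences. Choose Q components from prior knowledge, because scree plots often suggest too few.

3. Impose sharing so that its cost can be measured. Model group i as Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, where C contains Q−s universal loading columns and Bᵢ contains s local ones. Initialize them from pooled PCA and group residuals, respectively.

4. Decompose Xᵢ[C, Bᵢ] = UDVᵀ by SVD and set Fᵢ = √nᵢ·UVᵀ for nᵢ samples, which keeps scores uncorrelated. Regress stacked data on universal scores for C, and group data on local scores for Bᵢ. Iterate to convergence.

5. Plot explained variance for s = 0 to Q and choose where it levels off. This is the deciding step, since constraints that cost little support sharing.

6. Rotate C and Bᵢ separately to avoid remixing them. Check other starts and neighboring s values, because the method is unproven with few groups.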